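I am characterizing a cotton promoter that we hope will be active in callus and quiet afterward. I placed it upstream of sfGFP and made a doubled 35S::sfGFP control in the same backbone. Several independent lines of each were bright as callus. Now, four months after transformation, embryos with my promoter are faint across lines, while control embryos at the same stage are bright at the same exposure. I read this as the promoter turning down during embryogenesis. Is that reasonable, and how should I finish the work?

Your reading is reasonable. Fading in cotton embryos can mislead when constructs encode different fluorescent proteins, or when the only reporter has never been checked beyond callus. G3GFP, for instance, goes pale at this transition even under a promoter that keeps sfGFP and Clover bright. Both of your constructs encode sfGFP, however, and your control shows that it is readily visible in these very embryos. A difference between variants cannot explain the contrast, so proceed with an ordinary promoter analysis.

1. Confirm by PCR that the faint embryos carry the intact promoter and reporter junction. Keep each independent line separate throughout.
2. Image callus and stage-matched embryos from both constructs with fixed settings that avoid saturation. Subtract the background of empty-vector tissue at the corresponding stage.
3. Divide each test line's corrected intensity by the mean corrected intensity of the controls at that stage. Treat lines as the replicates, since embryos from one event share an insertion site. A decline shared across lines supports regulation of the promoter fragment.
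4. Measure sfGFP transcript by RT-qPCR in callus and embryos, using reference genes that are stable across both. The protein can linger after transcription slows, so RNA gives a better estimate of timing.
5. Measure the native gene's transcript in the same samples. Agreement suggests that your fragment captures its normal regulation.
6. Regenerate plants and inspect roots and young leaves to see whether activity returns. If you need the pattern to be heritable, induce fresh callus from transgene-positive progeny and check that it lights up again.

If the RNA follows the fluorescence, report that the fragment is active in callus and reduced in somatic embryos under your culture conditions. There is no need to repeat the transformation with other green proteins.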